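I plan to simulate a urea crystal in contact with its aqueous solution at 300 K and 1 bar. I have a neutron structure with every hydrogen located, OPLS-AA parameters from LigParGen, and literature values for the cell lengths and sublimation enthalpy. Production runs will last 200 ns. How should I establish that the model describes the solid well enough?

Misplaced hydrogens are the usual worry, but your neutron structure takes care of that. I would think more about your reference values, which describe a solid's size and binding, when what you need is lasting order. A system can meet an easy requirement and fail a harder one, so judging by the first exaggerates success. In Hydra, gadolinium multiplies the cups with which cells swallow fluid, yet for unresolved reasons no extra filled vesicles are detected.

Your equivalent of counting cups would be to match those two values and approve a crystal that cannot survive thermal motion. For urea, that is a known failure. LigParGen calculates charges for each molecule, whereas tabulated OPLS-AA assigns them by atom type, so they are effectively different force fields. LigParGen urea becomes a dense amorphous solid within 10 ns, probably because its charges are too strong. Its minimized cell and cohesive energy both look acceptable anyway.

Start from tabulated OPLS-AA or the charge-optimized GAFF-D3. Run a 5 × 5 × 5 supercell for at least 10 ns at your temperature and pressure, scaling each axis independently. Confirm from the trajectory that the experimental packing survives, and only then compare cohesive energy with sublimation enthalpy. Before production, check solution density and diffusion too.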